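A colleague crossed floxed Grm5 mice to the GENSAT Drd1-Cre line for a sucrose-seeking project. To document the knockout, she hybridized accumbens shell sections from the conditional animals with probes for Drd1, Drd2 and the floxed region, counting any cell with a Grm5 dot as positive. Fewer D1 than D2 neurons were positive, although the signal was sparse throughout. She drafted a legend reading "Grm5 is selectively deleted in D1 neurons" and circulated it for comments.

The legend may describe as selective a knockout that affects both populations. GENSAT Drd1-Cre can remove a floxed gene's mRNA from most shell D2 neurons while still leaving them more often positive than D1 neurons. Her comparison cannot reveal that loss.

She should repeat the staining with Cre-negative littermates, conditional mice and, if obtainable, germline nulls in one batch. The littermates establish normal D2 signal. The nulls establish the floor, which can be about a fifth of cells under a one-dot rule. She should also check whether her probe extends into retained exons, where it could detect truncated transcripts.

After setting dot and intensity thresholds on the two reference genotypes, she should score blind. Retention in each cell type is (conditional − null) / (Cre-negative − null), using positive fractions. Her legend stands if D1 retention is near zero and D2 retention is near 100%. If both fall, she cannot assign a sucrose phenotype to D1 neurons alone.

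The evidence for D2 loss is narrow and its mechanism unsettled, so her allele may yet pass this test.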